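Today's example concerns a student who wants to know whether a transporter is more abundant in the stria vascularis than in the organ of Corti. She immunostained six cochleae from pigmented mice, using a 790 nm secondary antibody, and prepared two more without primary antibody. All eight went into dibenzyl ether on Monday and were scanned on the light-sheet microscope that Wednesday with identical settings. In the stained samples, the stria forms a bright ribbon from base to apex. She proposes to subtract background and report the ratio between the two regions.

When should a bright stria at this wavelength worry us? It should when the cochlea has spent more than a week or two in dibenzyl ether. By then the stria develops nonspecific fluorescence, at 647 and above all at 790 nm, that can outshine an antibody however well the dye has survived. That is why people facing a long queue clear in batches or use ethyl cinnamate.

Now count her days. Monday to Wednesday is two, comfortably inside the first week, and every sample has the same history. The prolonged storage that causes the trouble never took place. She can carry out her analysis as proposed, so let us walk through it.

First, she inspects the stacks for saturated pixels and damaged tissue, as she would before any intensity measurement.

Second, she outlines the stria and the organ of Corti at matching positions along each cochlea. She draws these outlines from anatomy, so that brightness does not decide what gets included.

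Third, she takes the mean intensity within each outline, and does the same in the two controls. Those give her the ordinary background from the tissue and the secondary antibody.

Fourth, she subtracts each region's control value from its stained value, and divides the corrected strial intensity by the corrected organ of Corti intensity. If the organ of Corti is barely above background, she reports the two intensities separately, because dividing by nearly zero gives an unstable number.

Finally, she summarises the ratios and their spread by animal, averaging the two ears wherever both came from one mouse.

Provided the antibody has had the usual validation, a ratio consistently above one supports enrichment of the transporter in the stria. She has no reason to change solvent or prepare new cochleae, and she can read the signal above her controls as staining.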